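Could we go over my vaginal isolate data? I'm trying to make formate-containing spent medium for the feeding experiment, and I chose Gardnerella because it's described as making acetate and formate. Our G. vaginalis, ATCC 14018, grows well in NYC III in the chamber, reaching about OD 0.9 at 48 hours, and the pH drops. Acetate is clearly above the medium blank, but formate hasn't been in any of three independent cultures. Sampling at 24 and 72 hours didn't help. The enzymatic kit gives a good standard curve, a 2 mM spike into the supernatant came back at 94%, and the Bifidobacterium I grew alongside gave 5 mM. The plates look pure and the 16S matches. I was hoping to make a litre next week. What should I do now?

Hold off on the litre, because the problem is almost certainly your strain. ATCC 14018 is the type strain, but it secretes no detectable formate, probably because of a premature stop codon in its gene for pyruvate formate lyase, the enzyme that makes formate. Changing the medium is unlikely to help. Your spike recovery, positive culture and time course make this a convincing negative, so I wouldn't spend more time checking the assay.

What to use instead depends on what the feeding experiment needs.

1. If Gardnerella itself must make the formate, postpone and get a producer such as G. vaginalis UPII 315-A. Otherwise screen several isolates, checking any available genomes for intact genes for the enzyme and its activator. Either way, confirm the yield in triplicate 10 mL cultures at 48 hours against medium blanks, in NYC III and a second medium such as supplemented BHI. If it is low, try lower glucose, or maltose or glycogen in its place, since slower sugar supply favours formate in many fermenters. Reduce the media thoroughly because the enzyme is oxygen sensitive. Give this one round, then fall back on supplementation if nothing produces enough.

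2. If any formate-containing spent medium will do, use your Bifidobacterium, which already gives 5 mM. This is my choice for next week, provided that is enough after dilution into the recipient's medium. Keep the same growth conditions and confirm the yield in 50 to 100 mL first.

3. If you need the Gardnerella background or a controlled dose, add sodium formate to your ATCC 14018 supernatant. For 5 mM, that is 0.34 g per litre. Unspiked supernatant with matching sodium chloride makes a clean control, though you must describe the medium as supplemented.

For the full batch, spin down the cells, adjust to the recipient's preferred pH, filter at 0.2 µm and freeze in aliquots. Allow spare filters, since the serum in NYC III clogs them. Measure formate, acetate and lactate in the finished filtrate, as the other acids may also feed or inhibit the recipient. Include uninoculated medium with and without matching formate in the feeding experiment, so you can see how much of the effect formate alone explains.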